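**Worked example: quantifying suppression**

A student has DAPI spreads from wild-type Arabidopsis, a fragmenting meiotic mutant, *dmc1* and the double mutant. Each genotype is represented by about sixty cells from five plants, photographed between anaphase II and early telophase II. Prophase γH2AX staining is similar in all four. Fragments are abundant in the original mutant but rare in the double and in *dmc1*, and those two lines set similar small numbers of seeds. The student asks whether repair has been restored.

Whole-looking chromosomes can give a false impression of repair when they are scored while sister chromatids are still joined. Cohesion is thought to hold broken pieces in place during meiosis I, and it persists at centromeres through metaphase II. These cells, however, were photographed after the sisters had separated. That source of concealment is gone, so the counts can be taken at face value and analysed in the ordinary way.

1. Code the images so that the scorer does not know the genotype.
2. Count fragments and chromatin bridges in every cell. Do not classify unequal groups of whole chromatids as broken, since uneven segregation is expected without DMC1.
3. Divide the number of fragmented cells by the number examined for each plant. A plant with one affected cell among twelve, for instance, would score about 8%. Calculate mean fragments per cell as a measure of severity.
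4. Summarise each genotype from its five plant values. Estimate the difference between the double mutant and each single mutant, with confidence intervals. The interval for the comparison with *dmc1* shows how much residual damage could have escaped detection.
5. Confirm that there were breaks to repair. The prophase staining supplies this evidence and argues against suppression through a failure to make them.
6. Compare seeds per silique. Low fertility like that of *dmc1* is the expected outcome of full rescue, because intact univalents still move to the poles at random.

Here the observations agree. The double mutant forms breaks, shows about as little fragmentation as *dmc1*, and matches it in seed set. Provided the plant-level summaries bear this out, the student should report that removing DMC1 restores repair to the extent that spreads can detect. The existing images are sufficient, and no further stage or adjustment is needed.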